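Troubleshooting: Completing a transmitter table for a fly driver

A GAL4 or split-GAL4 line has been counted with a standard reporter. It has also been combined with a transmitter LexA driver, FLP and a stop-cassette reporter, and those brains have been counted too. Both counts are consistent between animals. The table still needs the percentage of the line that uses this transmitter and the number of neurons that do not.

Likely problem: Dividing or subtracting these counts assumes that every intersection cell belongs to the counted parent pattern. The genotypes and reporters differ, however, and an intersection can label additional cells. This makes the percentage too high and the remainder too low, however consistent the counts are.

Supposed subsets can add up to nearly twice the parent. Evidence on how often this happens is thin, and the cause is unsettled, although reporter insertion site and leak are candidates. There is no general correction factor, so check your own line.

What to do:

1. Count the parent and the cholinergic, GABAergic and glutamatergic intersections under matched conditions. One intersection being smaller than the parent does not place it inside the parent.
2. Add the three intersection counts. An excess beyond counting error means overlap, outside cells or both. Agreement is inconclusive, since missed cells can cancel extra ones.
3. Stain for GABA to measure purity in the GABAergic intersection and overlap in the others. If mutually exclusive classes still outnumber the parent, suspect outside labelling. Scaling a count by purity does not establish membership.
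4. Compare cell positions, projections and brightness across genotypes. Look for leak in controls lacking FLP or, for a split line, one hemidriver.
5. Make the decisive measurement in the parent genotype itself. For each animal, divide the cells positive for both reporter and GABA by all reporter-positive cells. Consider in situ hybridisation for ChAT and VGlut, whose antibodies label cell bodies poorly. Subtraction is valid here because you score only parent-labelled cells within one specimen.

If step 5 is not possible, list each count with its genotype, spread and sample size, and omit percentages and remainders. Name the populations after their drivers, and state that cells outside the parent could contribute to any behavioural phenotype.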